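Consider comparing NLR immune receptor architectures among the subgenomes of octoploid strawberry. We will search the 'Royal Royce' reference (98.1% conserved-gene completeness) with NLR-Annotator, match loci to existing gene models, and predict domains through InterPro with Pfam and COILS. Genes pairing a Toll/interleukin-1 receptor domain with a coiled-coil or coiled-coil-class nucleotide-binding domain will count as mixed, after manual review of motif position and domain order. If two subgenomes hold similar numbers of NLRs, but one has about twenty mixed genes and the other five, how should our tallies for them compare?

The tallies should come out near twenty and five, a roughly fourfold difference. Because the subgenomes hold similar numbers of NLRs, the proportion of mixed genes should differ by about the same factor.

NLRs often lie in tandem clusters, so a faulty assembly or gene model could join a TIR gene to a coiled-coil neighbour and create a false mixed gene. To erase or reverse this contrast, however, such errors would have to add about fifteen genes to one subgenome while sparing the other. Both come from the same assembly and annotation process, giving little reason for so lopsided an error. Fusions also tend to leave signs, such as two nucleotide-binding domains, a restarted motif series or a TIR domain following the leucine-rich repeats, which the manual review of position and order is suited to finding.

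An occasional mistaken model might move either count by one or two, but the comparison holds. We should find about four times as many mixed NLRs in the first subgenome.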